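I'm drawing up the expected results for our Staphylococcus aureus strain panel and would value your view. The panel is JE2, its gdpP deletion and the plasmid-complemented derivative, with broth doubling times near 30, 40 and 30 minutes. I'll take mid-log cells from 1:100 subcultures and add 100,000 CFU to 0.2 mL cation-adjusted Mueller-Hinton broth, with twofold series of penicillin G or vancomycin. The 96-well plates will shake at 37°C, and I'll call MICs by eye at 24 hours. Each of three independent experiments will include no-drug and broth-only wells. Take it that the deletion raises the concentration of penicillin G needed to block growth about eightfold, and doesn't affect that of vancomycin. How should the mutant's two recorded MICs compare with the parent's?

Let's start with what our eyes detect, which is light scattered by accumulated cells, or a visible deposit. We begin at 500,000 CFU/mL, which looks clear, and need roughly 100 million per mL for obvious turbidity. That takes about eight doublings.

Could slow growth make an uninhibited mutant well look clear? Eight doublings take four hours for the parent and a little over five for the mutant. Even if we allow a couple of hours of lag and an extra doubling for smaller mutant cells, we have ample time. To remain invisible at 24 hours, the mutant would need a doubling time of around three hours, over four times its usual value. That could happen right at the inhibitory boundary and occasionally move a call by one well, but it won't erase a three-well shift. The no-drug wells will also confirm that it reaches readable density.

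Could mere survival give us a false rise? Cells that tolerate penicillin without multiplying stay near the invisible starting density, so they can't cloud a well. If the deletion had no effect on the concentration that blocks growth, we would see matching endpoints, with the mutant's wells simply clouding later. Our broth-only wells cover contamination of the medium.

So we should record a mutant penicillin G MIC about eightfold above JE2's, or three twofold steps, and a vancomycin MIC equal to JE2's, within the usual one-dilution scatter. The complemented strain should be back near the parent for penicillin G and unchanged for vancomycin.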